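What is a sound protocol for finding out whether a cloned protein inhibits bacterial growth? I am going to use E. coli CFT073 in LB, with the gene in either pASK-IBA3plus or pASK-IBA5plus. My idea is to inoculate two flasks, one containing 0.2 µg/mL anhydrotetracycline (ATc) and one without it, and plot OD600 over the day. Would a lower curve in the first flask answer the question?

**Best answer:** CFT073 carrying either of those vectors grows more slowly in LB when that much ATc is present from inoculation, even with nothing cloned into the plasmid. Your first flask could therefore lag with a completely harmless protein. The two-flask comparison cannot tell you how much of the gap belongs to your gene.

The most useful change is to induce at OD600 0.5. At that density the same dose does not detectably inhibit either empty-vector strain, yet a strongly inhibitory protein still brings growth to a stop. Here is the full procedure.

1. Assemble three strains: CFT073 with your construct, CFT073 with the matching empty vector and CFT073 with no plasmid.
2. Start three independent LB cultures of each, leaving out the ATc. Use the same antibiotic selection for both plasmid strains.
3. As each culture reaches OD600 0.5, split it. Go by its density, since the cultures may get there at different times.
4. Add ATc to 0.2 µg/mL in one portion, and keep the other uninduced.
5. Follow OD600 in all portions, and confirm that the induced empty vector tracks the uninduced one.
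6. Measure your protein's effect against the empty vector induced at OD600 0.5.

Two shortcuts may tempt you. One is to keep your original timing and show that ATc is harmless to plasmid-free cells. They are not significantly affected, so that control passes while the problem remains. The other is to keep the timing and just add an empty-vector flask. Your reference would then be slowed already, which might conceal real toxicity, although such masking is unproven.

If you later need more doublings to look for a weak or slow effect, move induction earlier only where empty-vector curves with and without ATc overlap at that timing, in your own medium and antibiotic. For this first experiment, induce at OD600 0.5.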